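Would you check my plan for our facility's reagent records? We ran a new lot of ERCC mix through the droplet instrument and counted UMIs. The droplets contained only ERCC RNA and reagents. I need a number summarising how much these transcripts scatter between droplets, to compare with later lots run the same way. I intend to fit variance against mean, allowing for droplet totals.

Go ahead with the fit. Spike-in curves mislead when they are borrowed as the noise baseline for endogenous genes, which can be much closer to Poisson. Labs differ on that point, so check an RNA control before any such use. Your droplets contain only ERCCs, and their scatter is exactly what you want to measure. Fit a negative binomial model, variance = μ + φμ², with expected count μ and log droplet total as an offset. Inspect the residuals, then record φ and its uncertainty for this lot.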